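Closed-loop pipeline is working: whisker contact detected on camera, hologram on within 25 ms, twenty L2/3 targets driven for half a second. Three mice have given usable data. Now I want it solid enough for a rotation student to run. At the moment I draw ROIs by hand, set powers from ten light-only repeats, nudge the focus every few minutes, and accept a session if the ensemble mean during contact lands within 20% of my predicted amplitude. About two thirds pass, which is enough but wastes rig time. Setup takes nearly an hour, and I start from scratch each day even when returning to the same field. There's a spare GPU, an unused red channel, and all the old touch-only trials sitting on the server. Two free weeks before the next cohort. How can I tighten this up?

I'd spend most of the fortnight on calibration and automatic drift correction, since those probably explain most failures. First, though, use the old touch-only trials to check your acceptance rule. Resample them at your usual trial count and see how much the mean wanders. If that approaches 20% of your predicted combined response, some sessions are failing by chance and need more trials.

Then build in this order:

1. Reuse each field. Save a vessel image, reference stack, ROIs and powers, then register to them each morning. Segment once with Suite2p or Cellpose, so the student only approves the overlay.

2. Automate focus. Have the GPU match a running average of a few seconds to a stack spanning about ±20 µm in 2 µm steps. Correct between trials when drift exceeds roughly 2 µm laterally or 3 µm axially. A red nuclear marker would give the next cohort an activity-independent reference, though averaged green works for existing mice.

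3. Calibrate during touch. Touch recruits inhibition that mainly suppresses cells it doesn't drive, so classify targets from the touch-only trials. Predict light plus touch for well-driven cells, and subtract a shortfall for the rest, starting near 0.1 ΔF/F until you've measured it on your rig. Start from yesterday's powers, run about 20 contacts each with and without light, and adjust once or twice. Scale each group together, since single-cell estimates are noisy, then freeze the powers.

4. Move rejection to the start. Use a short, fresh block to confirm amplitude before committing the session. Keep touch-only and light-only trials interleaved afterwards, so you can distinguish changing sensory responses from fading stimulation.

5. Wrap it in one script with a power cap, automatic logging and a one-page checklist covering power, hologram alignment and latency.

Your failed sessions will tell you where to concentrate. A decline over time suggests drift or opsin desensitisation, with recovery after refocusing pointing to drift. An offset from the first trial suggests calibration. If that offset tracks the share of touch-driven targets, fix the prediction first.

Keep the last three days for the student to run it while you watch without helping. Setup in 20 minutes is a reasonable goal.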